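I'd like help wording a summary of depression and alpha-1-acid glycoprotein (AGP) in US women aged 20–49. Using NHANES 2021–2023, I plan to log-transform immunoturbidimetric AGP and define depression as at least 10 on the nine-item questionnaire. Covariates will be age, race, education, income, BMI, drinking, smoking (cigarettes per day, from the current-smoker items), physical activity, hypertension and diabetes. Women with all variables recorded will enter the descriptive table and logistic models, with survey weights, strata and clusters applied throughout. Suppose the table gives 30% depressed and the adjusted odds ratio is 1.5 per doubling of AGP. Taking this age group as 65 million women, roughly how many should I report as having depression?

Multiplying 30% by 65 million assumes that your analysed women represent the whole age group. Survey weights were built for the full sample, and complete-case analysis preserves that representation only if the omitted women resemble those retained. Scattered gaps in income or BMI would probably shift things modestly, but your smoking variable is missing by design. NHANES asks cigarettes per day only of current smokers, so never-smokers and former smokers have blanks.

Requiring every variable therefore removes roughly 85–90% of the women and leaves current smokers, in whom depression is considerably more common. The weights cannot restore an excluded group. You can confirm this by tabulating smoking status in the final sample and summing its weights, which should total only several million.

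So don't report 19.5 million. As planned, both the 30% and the odds ratio of 1.5 describe current smokers with complete data, and they cannot supply a national count. Derive never, former and current smoking from SMQ020 and SMQ040, assign zero cigarettes to nonsmokers, and refit with the appropriate blood-sample weights. Estimate prevalence separately among all women aged 20–49 with a valid PHQ-9, and multiply that by 65 million. Expect a substantially lower figure, and describe it as women with moderate or worse depressive symptoms.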